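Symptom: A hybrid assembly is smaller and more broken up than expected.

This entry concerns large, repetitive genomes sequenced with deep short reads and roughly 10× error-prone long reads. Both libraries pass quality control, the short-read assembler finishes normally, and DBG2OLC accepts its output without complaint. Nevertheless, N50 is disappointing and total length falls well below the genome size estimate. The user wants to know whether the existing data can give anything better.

Likely cause: The complete contig file was supplied. DBG2OLC treats contigs as anchors for recognising overlapping long reads. Very deep contigs tend to be collapsed repeats that connect unrelated reads, very shallow ones are often errors, and tiny ones offer few useful k-mers. Clean up the anchors before tuning anything else.

Remedy:

1. Tabulate length and depth for the unscaffolded contigs, and plot one against the other.

2. Find the depth at which long contigs cluster. This is the single-copy band. Do not substitute nominal coverage, which ignores trimming and exceeds the k-mer depth that many assemblers report.

3. Delete contigs outside the band or shorter than about 300 bp. Try limits of half and 1.5 times the central depth, then adjust by eye. Test a lower floor if heterozygosity or single-copy sex chromosomes could produce real half-depth contigs.

4. Do not relax the limits just because most contigs, and perhaps two fifths of their bases, disappear. The long reads can still contribute that sequence, and the result can gain both length and contiguity.

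5. Rerun with long reads of 1 kb or more, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Leave chimera removal on despite the low coverage. Set `LD 0` after every change of contigs to rebuild the compressed reads.

6. Repeat with the full contig file and the same settings. Judge this control and any further cutoffs on N50 and total length together.

7. Call consensus with the contig set used for assembly, then polish with short reads.

Confirming the fix: Misjoins and duplication can inflate both statistics, so check BUSCO recovery, proper pairing, and whether mapped depth and insert sizes each have one peak. The remedy rests on narrow evidence and is not proven to improve structural accuracy. Repeats will remain incomplete.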